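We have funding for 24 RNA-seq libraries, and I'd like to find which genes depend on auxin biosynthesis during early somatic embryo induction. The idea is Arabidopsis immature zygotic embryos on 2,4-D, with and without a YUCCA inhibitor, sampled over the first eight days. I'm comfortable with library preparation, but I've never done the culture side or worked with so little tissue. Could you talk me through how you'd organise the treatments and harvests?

I'd give all explants one day on 2,4-D alone, then transfer them to the same medium with inhibitor or solvent. Plating freshly dissected embryos straight onto the YUCCA inhibitor yucasin can kill them all. Sample days 2, 4 and 8 after dissection, with and without inhibitor, in three independent replicates. That uses 18 libraries, leaving three for freshly excised embryos and three for inhibitor plus IAA at day 4, which helps separate auxin dependence from drug side effects.

Pilot the culture first. Put green, late cotyledonary embryos on B5 medium with 2% sucrose and 5 µM 2,4-D, and practise until most respond. Test yucasin from day 1 at 25, 50 and 100 µM with matched DMSO, checking survival since sensitivity may vary between labs, and choosing the lowest dose that clearly reduces embryos while allowing growth. Try rescue with 0.1 to 1 µM IAA, and if it fails, spend those libraries on a second inhibitor such as PPBo.

Start with 30 to 50 explants per library, more for day 0, and check the yield with a low-input RNA kit. That means several hundred dissections per replicate, so stagger your sowings and recruit a helper. Spread each dissection batch across all conditions.

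Harvest at the same time of day, blotting briefly and freezing in tubes already holding grinding beads. Keep spare plates for three weeks to confirm each batch survived and responded before sequencing it. Then compare treatments within each day, with batch in the model, remembering that the first day of induction goes untested and day 8 differences will partly reflect different tissue composition.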